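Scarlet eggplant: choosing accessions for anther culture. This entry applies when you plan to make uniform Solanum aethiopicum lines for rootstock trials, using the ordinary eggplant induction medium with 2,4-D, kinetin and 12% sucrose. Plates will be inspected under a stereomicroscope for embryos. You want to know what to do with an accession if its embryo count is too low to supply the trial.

Test a second induction medium before rejecting the accession, especially if its anthers make callus. Use all of this recipe: 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite.

**Reason.** Some eggplant × S. elaeagnifolium backcross lines that only callus on the ordinary medium produce embryos on this one in roughly a month. Plating more anthers on the ordinary medium would never reveal that. The effect has not been shown in scarlet eggplant, so keep the test small.

**Check.** Identify the anther length at which vacuolate microspores peak in your accession, since badly sized anthers give no embryos. Put half of each bud's anthers on each medium and treat them alike. Record callus and embryos in separate columns after one month and again after two. Run regenerants through a flow cytometer, and confirm that diploids retain almost none of the donor's heterozygosity.

**Action.** Change media if microspore-derived embryos increase. If they do not, retain the ordinary medium and attempt shoot regeneration from callus that emerged from inside the anthers.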